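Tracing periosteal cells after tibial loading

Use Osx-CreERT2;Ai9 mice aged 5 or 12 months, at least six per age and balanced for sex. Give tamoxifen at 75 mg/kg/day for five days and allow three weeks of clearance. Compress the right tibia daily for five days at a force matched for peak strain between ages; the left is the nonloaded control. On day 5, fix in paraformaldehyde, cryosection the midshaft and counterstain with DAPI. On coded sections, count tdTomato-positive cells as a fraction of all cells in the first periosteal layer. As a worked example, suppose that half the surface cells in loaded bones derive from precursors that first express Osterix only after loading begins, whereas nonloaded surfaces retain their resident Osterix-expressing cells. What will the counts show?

I start with what the label records. Tamoxifen permanently switches on tdTomato in cells expressing Osterix during the pulse, and their descendants inherit it. A precursor that first expresses Osterix after loading begins will make CreERT2, but without tamoxifen it should remain unlabelled. Recruitment of those cells therefore dilutes the red population.

Could enough tamoxifen linger to label the newcomers? To erase the difference, it would have to label them almost as efficiently as the original five doses did. Three weeks allows many half-lives of clearance, and even a slower tail from an oil depot in older mice is unlikely to do that. Tamoxifen-independent recombination is possible with a sensitive reporter like Ai9, but these cells have at most five days of Cre expression in which to accumulate it. I would expect only a small contribution, which mice given no tamoxifen could check.

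I also wonder whether labelled residents might divide enough to mask the dilution. They may well divide, but the example already fixes the newcomers at half of the final surface population, so that growth is accounted for. Provided the remaining half is labelled at about the control frequency, the arithmetic holds.

So I expect the tdTomato-positive fraction in the loaded tibia to be about half that in the nonloaded tibia. If, for illustration, 80% of first-layer cells are red on the left, roughly 40% will be red on the right, with the difference made up by DAPI-positive, tdTomato-negative cells. The absolute number of red cells need not fall. I would compare loaded-to-control ratios within each mouse, which allows for different labelling efficiencies at 5 and 12 months. Both ages should give about 0.5 under this assumption, reflecting recruitment from cells that were not labelled during the pulse.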